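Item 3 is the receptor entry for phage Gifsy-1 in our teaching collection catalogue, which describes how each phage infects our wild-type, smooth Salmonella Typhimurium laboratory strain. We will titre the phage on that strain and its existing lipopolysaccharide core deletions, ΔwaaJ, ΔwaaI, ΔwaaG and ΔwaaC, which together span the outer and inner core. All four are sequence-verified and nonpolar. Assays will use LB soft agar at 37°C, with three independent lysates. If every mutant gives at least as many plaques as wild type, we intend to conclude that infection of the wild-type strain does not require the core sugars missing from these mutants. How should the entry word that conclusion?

A phage landing on the wild-type lawn first meets O antigen, then has to get past the core to reach anything at the membrane surface. A plaque records that this journey, followed by injection and replication, succeeded repeatedly. It does not record which contacts were used, and particles that never got through go uncounted.

Several ordinary objections have been dealt with. Verified, nonpolar deletions make unintended effects on downstream genes unlikely, three lysates guard against an odd stock, and plating at wild-type efficiency or better could hardly come from rare host-range variants. Deep rough strains can make poor lawns and have reduced porin levels, but that would chiefly complicate a fall in titre, which is not the outcome being interpreted.

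The difficulty is that O antigen is attached to the outer core, so all four deletions remove it too. On every mutant, the phage meets a surface with its main barrier gone. A core contact needed to get through a smooth envelope could become unnecessary once a membrane protein or deeper sugar is freely accessible. Easier access could also offset a considerable loss of binding. Either would give at least as many plaques as wild type, just as true independence from those sugars would.

Agreement among the four mutants cannot separate these explanations, because they share the confound. Even a waaL comparison, with complete core and no O antigen, would measure the core's contribution only in rough cells, whereas the catalogue describes smooth ones.

If the counts come out as proposed, write: "Gifsy-1 plates at least as efficiently on rough ΔwaaJ, ΔwaaI, ΔwaaG and ΔwaaC mutants as on wild type. The missing sugars are dispensable in these mutants, which also lack O antigen; whether infection of smooth wild type requires them is undetermined." I am confident in that limit, although a bypass in rough cells is only a risk.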